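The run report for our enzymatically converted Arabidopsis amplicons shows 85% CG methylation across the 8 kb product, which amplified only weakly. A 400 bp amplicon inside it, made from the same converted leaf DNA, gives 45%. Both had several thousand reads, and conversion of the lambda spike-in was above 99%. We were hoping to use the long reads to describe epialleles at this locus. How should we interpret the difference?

Treat the 85% as probably inflated by PCR selection. Methylated or poorly converted molecules contain fewer uracils and amplify more readily over 8 kb, and a weak product may descend from very few templates. The 45% is more credible, but only for that 400 bp.

I'd check these in order:

1. Compare exactly the same CG sites in both datasets. If the long reads also give about 45% there, the difference is regional and the assays agree.

2. Examine CHH methylation per read. Long runs of retained cytosines in every context suggest molecules that escaped conversion, which bulk lambda figures can miss. Filter cautiously, since plants have real non-CG methylation.

3. Collapse reads by their full cytosine pattern, allowing for sequencing error. A handful of families suggests that you sampled only a few molecules. Independent PCRs giving different answers would confirm this, whereas consistently high values suggest systematic bias.

4. Check that both primer pairs target the same strand and are degenerate at any potentially methylated cytosines.

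If the gap persists, don't report epiallele frequencies from these reads. Use overlapping amplicons of 0.5 to 1 kb with molecular barcodes, validated on a 50:50 methylated and unmethylated mixture. For epialleles spanning the whole locus, nanopore sequencing of native DNA, with Cas9 enrichment or adaptive sampling, avoids both conversion and PCR.

If you retry the 8 kb PCR, try replacing half the dCTP with 5-methyl-dCTP, which can help long, enzymatically converted templates amplify. It may not help here or remove the bias, and can affect long-read basecalling, so compare it with standard dNTPs on the 50:50 mixture first.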